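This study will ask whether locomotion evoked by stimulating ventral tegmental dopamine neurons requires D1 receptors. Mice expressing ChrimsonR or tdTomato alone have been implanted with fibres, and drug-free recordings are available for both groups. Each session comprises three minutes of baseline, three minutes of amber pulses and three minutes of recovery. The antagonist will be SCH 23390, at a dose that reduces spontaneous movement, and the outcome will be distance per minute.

Both groups will receive antagonist and vehicle in counterbalanced sessions, with washout and matched illumination. The existing tdTomato recordings cannot substitute, because a drug may make light delivery itself provoke movement.

We define Δ as light-on minus baseline distance per minute, and S as mean Δ(ChrimsonR) − mean Δ(tdTomato) within a treatment. After comparing control Δ between treatments, we will estimate attenuation as S(drug) − S(vehicle). We will declare a surviving response only if the 95% confidence interval for S(drug) lies above zero. If both groups rise and that interval is wide, dependence will be reported as unresolved.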